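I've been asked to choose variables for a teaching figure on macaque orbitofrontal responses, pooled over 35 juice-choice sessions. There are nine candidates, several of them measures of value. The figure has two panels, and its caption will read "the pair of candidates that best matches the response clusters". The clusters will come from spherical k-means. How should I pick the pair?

Clusters may hold more than one thing apiece, and counting them then gives too few. It reminds me of excitable fly synapses, where events read as single transmitter packets are probably several released at once. Picking the overall peak of adjusted mutual information (AMI) similarly tends to miss variables, probably because correlated signals run together across sessions.

That may well happen in these data. But it only misleads me if I infer how many variables exist. The layout has already fixed my number, and the caption claims only the best match to the clusters as they stand. Further variables wouldn't make that false.

I'll assign responses to their nearest signed variable for each of the 36 pairs, compute AMI against the clusters, and plot the winner.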